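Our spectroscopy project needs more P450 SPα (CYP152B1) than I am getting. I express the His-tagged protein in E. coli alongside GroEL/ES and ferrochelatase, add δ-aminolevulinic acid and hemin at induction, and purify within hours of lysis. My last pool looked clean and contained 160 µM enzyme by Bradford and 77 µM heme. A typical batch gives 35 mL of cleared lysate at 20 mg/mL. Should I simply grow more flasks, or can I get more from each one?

CYP152 protein that leaves the cell without heme can often still bind it after lysis. That matters here because 77 divided by 160 is only 48% occupancy. Extra flasks would give you more of the same half-filled material, so use the protein you already make.

After clearing your next lysate, add 0.1% (v/v) polyethylenimine, remove the precipitate, and measure protein again. The essential change is to add hemin at 2% of the total protein mass and wait 16 hours before purifying. For 35 mL at 20 mg/mL, that means 14 mg. Sensible handling is to use a fresh solution in dilute NaOH, keep the lysate at pH 8.0, and stir slowly somewhere cold and dark.

The next morning, centrifuge and load the Ni-NTA column. Use 50 mM imidazole to wash and 250 mM to elute, then desalt.

You can reasonably hope for 50% more holoenzyme, with about a quarter of the protein remaining empty. Another incubation after purification is unlikely to help. Before collecting spectra, check for a Soret peak at 415-416 nm, a fatty acid response and turnover per heme, since nonspecifically bound hemin also counts in a heme assay.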